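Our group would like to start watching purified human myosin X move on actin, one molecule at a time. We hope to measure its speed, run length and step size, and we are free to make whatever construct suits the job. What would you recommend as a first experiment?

Make the full-length motor first. It is tempting to reject it because it dimerizes weakly and inhibits itself, but it gives enough runs for all three measurements without a zipper, cargo or activating lipid.

1. Tag its N-terminus with monomeric mWasabi, and co-express it with calmodulin using baculovirus.
2. Prepare chambers with single filaments or fascin bundles.
3. Dilute the roughly 10 µM stock to 7 nM in pH 7.0 motility buffer with 50 mM KCl and 0.5 µM calmodulin, and load straight away.
4. Collect TIRF movies at 30 °C, using 1 mM ATP for runs and 2 µM for steps.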